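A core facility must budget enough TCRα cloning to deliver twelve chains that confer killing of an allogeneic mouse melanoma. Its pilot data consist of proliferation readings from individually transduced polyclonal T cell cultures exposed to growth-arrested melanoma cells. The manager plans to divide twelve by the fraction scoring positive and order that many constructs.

That calculation could roughly double the order. If a fraction k of chains confers killing, and a fraction s of those also proliferates detectably against melanoma, the screen recovers only k × s. Killing needs no division, and limited evidence puts s near one half.

To recover missed chains, screen against both melanoma and splenocytes sharing its MHC haplotype. Either may detect killers the other misses, so advance positives from either. Confirm selective melanoma killing, checking some double negatives too. Then order about 12 × (chains screened ÷ confirmed killers).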